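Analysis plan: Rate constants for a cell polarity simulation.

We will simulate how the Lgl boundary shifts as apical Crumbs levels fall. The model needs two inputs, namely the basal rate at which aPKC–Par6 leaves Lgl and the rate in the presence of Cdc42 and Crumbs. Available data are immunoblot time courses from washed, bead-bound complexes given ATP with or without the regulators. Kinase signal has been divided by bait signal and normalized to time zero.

The existing curves will not supply these inputs. Washed complexes behave as largely nucleotide-free, letting ATP bypass the apparently regulated step of ADP departure, so the model would overstate basal release and understate Crumbs dependence. We will collect new curves after preincubation with 10 µM ADP and 10 mM MgCl2, using 100 µM ATP at 16 °C. Since occupancy is inferred, each preparation must show that preincubation suppresses ATP-only release. We will fit F(t) = P + (1 − P)exp(−kt), with plateau P, and use initial rates k(1 − P), or early slopes for slow curves.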